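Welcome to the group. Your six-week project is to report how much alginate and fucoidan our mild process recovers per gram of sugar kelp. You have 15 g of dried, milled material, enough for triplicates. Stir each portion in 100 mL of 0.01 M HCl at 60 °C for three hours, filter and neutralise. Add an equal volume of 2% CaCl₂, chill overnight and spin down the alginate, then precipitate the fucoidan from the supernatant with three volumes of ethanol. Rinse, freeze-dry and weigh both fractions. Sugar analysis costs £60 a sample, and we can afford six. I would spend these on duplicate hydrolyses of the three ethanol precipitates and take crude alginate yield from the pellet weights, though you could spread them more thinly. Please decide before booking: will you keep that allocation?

Each portion is 5 g, and assuming a typical alginate content of 20 to 30%, it holds 1 to 1.5 g. If most of that reached the calcium pellet, modest contamination would hardly matter and weighing would do. But will it dissolve? Alginate sits in the wall largely as insoluble salts, and dilute acid tends to leave it there, which is why extraction normally uses carbonate. I only have 1 mmol of acid against roughly 5 to 8 mmol of carboxylate, so the pH will probably rise and some may escape. Still, I filter before neutralising, so most could stay in the residue. If 5% dissolves, I get just 50 to 75 mg.

What else could weigh that much? The calcium step adds about 2 g of CaCl₂, leaving 10 mg per mL in any trapped liquid, though rinsing should remove most of that. Calcium phosphate would not rinse away so easily. Assuming 0.2% phosphorus, each portion contains 10 mg, enough for up to about 50 mg of mineral after neutralisation. Protein and fucoidan could come down too. To keep even 50 mg of impurities below a tenth of the pellet, I would need 450 mg of alginate, about a third or more of the total. Nothing here assures that. The pellet may be good alginate, but its weight cannot tell me.

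Can I spare analyses from the ethanol fractions? Each certainly needs one, because laminarin and salts can precipitate alongside fucoidan. Second hydrolyses, however, only measure analytical scatter, typically 5 to 10%, and averaging two reduces that by less than a third. Three independent extractions will already show my overall variability. I would be spending £180 on slightly better precision while the alginate figure risked being wrong severalfold.

So I am confident I should change the allocation. I will book one analysis for each of the three calcium pellets and three ethanol precipitates, and report yields corrected for composition. Before booking, I will confirm that the method quantifies mannuronic and guluronic acids as well as fucose, since neutral sugars alone would miss alginate.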